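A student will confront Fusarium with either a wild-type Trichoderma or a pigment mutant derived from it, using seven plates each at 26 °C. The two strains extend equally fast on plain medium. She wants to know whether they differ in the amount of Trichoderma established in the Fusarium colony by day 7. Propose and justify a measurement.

Model answer: A slower mutant might reach the host late, but the equal extension rates make that an unlikely concern. The real difficulty is that the material to be measured can occupy several layers. Inspection records only the uppermost, so samples with matching exteriors may hold very different quantities.

Trichoderma can advance between Fusarium and the agar, or form a denser mat without gaining ground. Visible coverage would understate both, and the student could wrongly report that the mutation has no effect.

She should therefore measure Trichoderma DNA throughout the colony. All mycelium inside the Fusarium boundary, top to bottom, is harvested, weighed, frozen and homogenized. DNA from a weighed portion is assayed by absolute qPCR for a single-copy, Trichoderma-specific target, against tenfold standards. Copies per colony equal copies per reaction × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). A difference d between the strains' mean log10 totals represents a 10^d-fold difference.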